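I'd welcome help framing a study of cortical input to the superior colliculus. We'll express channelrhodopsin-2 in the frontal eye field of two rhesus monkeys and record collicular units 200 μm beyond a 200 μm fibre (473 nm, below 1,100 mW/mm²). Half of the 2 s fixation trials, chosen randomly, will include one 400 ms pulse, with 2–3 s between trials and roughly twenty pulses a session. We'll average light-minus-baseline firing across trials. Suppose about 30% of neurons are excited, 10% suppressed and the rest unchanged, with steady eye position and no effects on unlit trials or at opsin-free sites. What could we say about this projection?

Your upper irradiance corresponds to about 35 mW, so I'd consider whether cumulative light damage could make responses fade and distort the averages. Twenty 400 ms pulses total only eight seconds a session, however, with seconds of cooling between them. Lasting impairment would also show up on the interleaved unlit trials, and light alone should affect opsin-free sites. Neither happens, so the averages can be taken at face value. Steady eye position also argues against the changes being secondary to eye movements.

Frontal eye field projection neurons are glutamatergic, which fits excitation outnumbering suppression three to one. The suppressed cells most plausibly reflect recruitment of inhibitory neurons. The unchanged 60% need not lack this input, since only some axons will be labelled and illuminated.

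You could say that activating frontal eye field axons in the colliculus is sufficient to modulate about 40% of sampled neurons during fixation, with a predominantly excitatory influence and a smaller, probably indirect, suppressive one.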